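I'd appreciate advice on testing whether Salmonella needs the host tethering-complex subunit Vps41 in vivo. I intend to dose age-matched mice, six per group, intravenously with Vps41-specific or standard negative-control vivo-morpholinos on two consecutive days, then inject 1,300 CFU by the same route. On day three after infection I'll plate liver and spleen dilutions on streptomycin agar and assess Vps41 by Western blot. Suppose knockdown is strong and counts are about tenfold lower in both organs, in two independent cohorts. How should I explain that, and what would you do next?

Vps41 helps the HOPS complex tether late endosomes and lysosomes, and intracellular Salmonella draws on that traffic for membrane and nutrients. Lower counts after knockdown therefore make biological sense, particularly in liver and spleen, which intravenous vivo-morpholinos can reach.

One question is whether you have also lowered its binding partner Vps18. A morpholino acts by base pairing, so it has no particular reason to hit the partner's unrelated transcript. Destabilisation of the protein is possible, but Vps18 belongs to the core shared with CORVET, which can assemble without Vps41. It would take substantial loss to change your interpretation, and that is unlikely. Reprobing your blots would check it cheaply.

The other question is whether treatment itself stimulates host defences or injures tissue. Your control matches the delivery group and backbone, so shared effects are covered. A sequence-specific off-target effect remains possible, but with strong knockdown and a reproducible tenfold change in the expected direction, it is the less likely explanation.

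I would conclude that host Vps41 supports Salmonella accumulation in liver and spleen, most plausibly by sustaining the replicative vacuole through HOPS-dependent fusion. Day-three counts alone do not distinguish slower replication from reduced seeding or increased killing. Next, I would confirm the effect with a second, non-overlapping morpholino and compare organ counts a few hours after infection. Then I would follow intracellular growth and vacuole maturation in Vps41-depleted macrophages, including rescue with a knockdown-resistant construct.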